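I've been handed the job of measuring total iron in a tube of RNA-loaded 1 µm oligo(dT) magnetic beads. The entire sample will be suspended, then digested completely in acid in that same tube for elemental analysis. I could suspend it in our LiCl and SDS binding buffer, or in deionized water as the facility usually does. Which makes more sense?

Putting sticky particles in a new liquid makes me pause, because groups measured as individuals give low counts and high contents per particle. These beads do gather into 3–6 µm clusters in water, while the buffer keeps them near 1.1 µm.

For that to mislead me, however, something must depend on the number or size of the objects. I'm dissolving the whole sample, and it contains the same iron however the beads were arranged. Buffer would only add salt and detergent to the digest. I'll suspend the beads in water and submit the tube as usual.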